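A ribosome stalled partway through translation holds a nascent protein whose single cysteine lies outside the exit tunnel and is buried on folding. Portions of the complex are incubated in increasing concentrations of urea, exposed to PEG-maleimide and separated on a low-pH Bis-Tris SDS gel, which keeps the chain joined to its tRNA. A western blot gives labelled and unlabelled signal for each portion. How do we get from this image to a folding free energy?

Locate the peptidyl-tRNA separately in every lane, and then derive stability from intensities alone.

The reason is that measured signal equals the band's total signal multiplied by the fraction inside your box. Fixed boxes assume that SDS erases each sample's history. Yet peptidyl-tRNA can run faster after incubation at intermediate urea concentrations. The captured fraction then varies with urea, distorting the curve, and the dip itself can resemble cleavage, release or unfolding.

To separate position from amount, first run the series without PEG-maleimide. After incubation, digest part of each sample with RNase A and load it alongside. A level row at the free-chain position shows that the shift depended on the tRNA, since a shortened protein would remain short. If differences persist, examine incomplete digestion, proteolysis and gel distortion. Then draw boxes around the actual bands, checking that the species remain resolved.

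The shift is documented for one protein system and its mechanism is unsettled, so use these controls to establish its size, range and any recovery at high urea.

Intensities can now report folding. Equilibrate for at least two hours at 10 °C, label with 2 mM PEG-maleimide for ten minutes and quench with excess DTT. Within the blot's linear range, calculate f = labelled/(labelled + unlabelled).

For two states, the unfolded fraction is K/(1 + K), where K is the ratio of unfolded to folded chains. If the unfolding free energy falls with slope m and reaches zero at midpoint C, then K = exp[m([urea] − C)/RT]. Adding a folded baseline a and amplitude b gives f = a + bK/(1 + K). Without urea, the free energy is mC.

Fit below about 3 M unless ribosome integrity is independently verified, because peptidyl-tRNA can survive dissociation. Fix m at the isolated domain's value, assuming it is unchanged. Validate that domain's labelling against circular dichroism, and check that a complex with a very long linker approaches its stability.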